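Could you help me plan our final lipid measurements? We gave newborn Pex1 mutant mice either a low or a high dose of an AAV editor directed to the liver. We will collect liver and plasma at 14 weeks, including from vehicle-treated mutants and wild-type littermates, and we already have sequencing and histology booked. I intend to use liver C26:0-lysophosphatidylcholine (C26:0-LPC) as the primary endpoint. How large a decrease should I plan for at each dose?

Plan for roughly zero decrease at either dose, in liver as well as plasma, and make total hepatic C26:0 your primary endpoint. The hydrolyzed total can approach normal while the small LPC pool, which has its own supply and turnover, remains elevated for months. Split each liver sample, hydrolyzing one portion for total fatty acids and extracting intact LPC from the other. Score each as (vehicle − treated) / (vehicle − wild type). This also tests my forecast, which rests on a single model. With good editing and recovered histology and total C26:0, unchanged LPC is compatible with successful liver correction.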